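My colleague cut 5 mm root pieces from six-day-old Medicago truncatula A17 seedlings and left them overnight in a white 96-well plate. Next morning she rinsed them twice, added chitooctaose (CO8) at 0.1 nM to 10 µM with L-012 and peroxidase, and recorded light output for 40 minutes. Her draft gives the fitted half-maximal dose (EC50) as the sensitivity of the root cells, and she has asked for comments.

The fit assumes that the cells experienced the doses she added. Yet Medicago chitinases can halve CO8 in about 10 minutes, so her number probably understates their sensitivity. Two rinses will not stop fresh enzyme secretion.

She should rerun the plate with the chitinase inhibitor acetazolamide present both before and during stimulation. Half the wells get 1 mM for 30 minutes, followed by 200 µL of CO8 with 1 mM acetazolamide, 0.5 mM L-012 and 10 µg/mL horseradish peroxidase. The others get the same doses with matched DMSO and pH. Recording should begin immediately.

After subtracting each arm's CO8-free blank, she can fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h sets the slope. Each arm needs its own top, because protection can enlarge the burst. Controls with flg22 and with peroxide but no tissue will help expose unrelated drug effects.

The draft should give both EC50s, treating the inhibited one as a better but still apparent estimate. Rescaling her existing value would not work, since the burst comes early and larger fragments retain activity.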